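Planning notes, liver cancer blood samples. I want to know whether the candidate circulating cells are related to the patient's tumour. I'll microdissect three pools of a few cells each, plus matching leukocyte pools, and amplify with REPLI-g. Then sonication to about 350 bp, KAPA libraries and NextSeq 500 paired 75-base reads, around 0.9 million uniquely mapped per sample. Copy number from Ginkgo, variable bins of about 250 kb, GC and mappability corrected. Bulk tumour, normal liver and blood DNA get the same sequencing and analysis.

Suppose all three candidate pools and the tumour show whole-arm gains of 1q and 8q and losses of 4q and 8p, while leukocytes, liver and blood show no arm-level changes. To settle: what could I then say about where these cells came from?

Follow the DNA from one of your cells. Waiting in blood and being microdissected may stress the cell and nick its DNA, but won't rewrite its chromosome arms. REPLI-g then copies some stretches far more than others. That could distort individual bins, but to mislead you it would have to reproduce the unamplified tumour's four changes three times while sparing identically amplified leukocytes, which is very unlikely.

Next, the fragments are sampled sparsely, covering about 2% of the genome. That still gives roughly 75 reads per bin and over 10,000 across even 8p. Counting noise per arm is therefore around 1%, against a 50% shift for one copy in a pure diploid background. Small events may be missed, but these are well within reach.

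Finally, these four changes are common in hepatocellular carcinoma, so a separate liver tumour could share them. That matters mainly if the patient has multiple lesions.

You could say that each pool contains tumour cells, in a substantial proportion, and that they very probably came from this patient's liver cancer. This doesn't show that every picked cell is malignant or identify which lesion shed them. Shared private mutations or distinctive breakpoints would help if you need that finer assignment.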